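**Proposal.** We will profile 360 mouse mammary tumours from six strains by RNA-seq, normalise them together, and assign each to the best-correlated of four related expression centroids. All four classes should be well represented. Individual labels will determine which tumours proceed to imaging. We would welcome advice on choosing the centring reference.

**Review.** Borrowing the customary random-subset median would tie every assignment to a single sampling event, whose influence is invisible until it is repeated. A motor-coated bead can likewise pull consistently one way until lifted and replaced, probably because only one patch was touching its track.

Your subset would be that placement. In human PAM50 typing, near ties between centroids make about 5% of calls vary between large, receptor-matched references. I suspect your imaging list would be partly accidental too.

Make preliminary calls with medians from at least 100 tumours. Then compute log2 gene means within each class across all 360, average the four equally, recentre the original data and reclassify. Human calls then differ by about 1%. Check the gain in mice by comparing pairwise agreement over ten random starts, with and without recentring.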